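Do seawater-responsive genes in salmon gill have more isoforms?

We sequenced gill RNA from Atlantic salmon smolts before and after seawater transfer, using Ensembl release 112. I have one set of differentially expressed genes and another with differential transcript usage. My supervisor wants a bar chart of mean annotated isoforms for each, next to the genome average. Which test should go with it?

Best answer: The bars need attention before the test does. Make a frequency table of transcripts per gene from the complete GTF, and you will see that nothing exceeds ten. That looks like a pipeline limit, though it has not been confirmed as one. A gene listed with ten could have more.

Each bar would then be too short by p × e, the fraction of genes at ten multiplied by their average number of missing isoforms. If a fifth were at ten and lacked three each, you would lose 0.6 per gene. The GTF cannot tell you e.

So show the percentage at "10 or more" for every set, and calculate all bars, background included, from genes with nine or fewer. State that restriction, because it lowers the means further and is no proven correction. The excluded genes stay in your expression analyses.

Replace the genome average with genes that passed each analysis's filters, since differential usage requires at least two isoforms. Use an expression-stratified permutation Wilcoxon test, first omitting the tens and then including them as tied top values. Report any change in conclusion as dependence on those uncertain genes.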